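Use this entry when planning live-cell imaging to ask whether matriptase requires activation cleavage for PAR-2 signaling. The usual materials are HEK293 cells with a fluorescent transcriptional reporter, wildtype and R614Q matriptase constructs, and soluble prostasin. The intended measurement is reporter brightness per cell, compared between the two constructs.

1. Cotransfect active, membrane-anchored prostasin and HAI-1. In HEK293 luciferase assays this reveals R614Q signaling, which soluble prostasin misses despite stimulating wildtype.
2. Image soluble-treated wells on that plate too, to learn whether your fluorescent readout has the same blind spot.
3. Equalize HAI-1, because this inhibitor affects the response.
4. Give both formats matching matriptase-free wells, so that background is not counted as activity.
5. Never infer a cleavage requirement from dark soluble-treated wells alone. If R614Q brightens only with cotransfection, score it as able to signal.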